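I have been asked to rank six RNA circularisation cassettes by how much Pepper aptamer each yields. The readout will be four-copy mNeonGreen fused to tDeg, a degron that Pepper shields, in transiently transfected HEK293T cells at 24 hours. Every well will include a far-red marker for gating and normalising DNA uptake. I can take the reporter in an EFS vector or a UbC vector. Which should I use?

Uneven transfection is the obvious objection, but the far-red marker lets me correct for that.

What bothers me more is that I am reading differences through a protein whose supply I set and whose removal I leave to the cell. Flood a cell with something and its normal controls may stop keeping up, so conditions that ought to differ look alike. Brain organoids show something similar: prolonged activation of a cAMP-making enzyme shifts cell fate whether it sits in cilia or in the cytosol, possibly because sustained output swamps the separation between them. The intended negative control becomes a treatment.

My negative control is the well without Pepper. If reporter survives there, all six cassettes will sit on a high floor, and I may call a good one no better than a poor one.

This reporter only switches well within a window of expression. EFS is weaker than full CMV, yet in these cells it is still too strong, probably making protein faster than it can be destroyed. It gives a glowing control and roughly twofold activation. UbC gives about tenfold, while the weaker miniCMV gives about sixfold.

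I will take UbC. Before ranking anything, I will compare it with miniCMV at 24 hours, with and without a known circular Pepper construct, and require nearly dark controls as well as a high ratio of mean fluorescence.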